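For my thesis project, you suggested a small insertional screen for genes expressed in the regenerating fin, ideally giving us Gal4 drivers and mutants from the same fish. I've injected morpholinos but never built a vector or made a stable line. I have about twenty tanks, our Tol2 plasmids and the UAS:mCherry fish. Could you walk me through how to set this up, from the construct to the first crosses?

I'd build a Tol2 trap containing a splice acceptor, ATG-less Gal4-VP16 and a strong polyadenylation signal, so insertions both report and truncate genes. Avoid the weaker Gal4FF here, as its fusions can be too faint to yield any lines, and Gal4-VP16 is rarely toxic at these levels. Request an established vector if possible, or assemble all three reading frames by Gibson cloning and sequence them. Expect to miss secreted proteins, though adding a 2A might recover some.

Practise with a GFP control, then inject 1 nl containing 25 pg each of plasmid and transposase mRNA into the cell of one-cell UAS:mCherry embryos. At three days most should have red cells, and controls without transposase should be dark. Raise about 100 of the brightest quarter in five tanks.

At three months, cross them to UAS:mCherry, ideally homozygous. Amputate F1 fin folds at two days and screen over the next three. Recheck adults three days after clipping, including some dark larvae you've raised, since expression can differ.

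Outcross keepers, map by inverse PCR, then incross for phenotypes. Allow about a year, and get amputation approval now.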